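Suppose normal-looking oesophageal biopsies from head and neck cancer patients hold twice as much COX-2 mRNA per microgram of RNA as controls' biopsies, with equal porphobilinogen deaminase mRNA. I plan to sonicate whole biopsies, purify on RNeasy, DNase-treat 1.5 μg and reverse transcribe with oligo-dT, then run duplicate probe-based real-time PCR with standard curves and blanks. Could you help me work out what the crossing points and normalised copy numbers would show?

Sonication does more than disperse tissue, since it also heats the sample and can shear RNA. This matters with oligo-dT priming because COX-2 has a long 3′ untranslated region, and a break between tail and amplicon loses that template. However, erasing a twofold difference would require patients' samples to lose twice as much COX-2 relative to the reference. Brief, cooled sonication in guanidinium buffer should affect these similar tissues alike, and the buffer also halts nucleases and further COX-2 induction.

The column discards mainly small RNAs, retaining both messages, and residual salt or ethanol is minor after normal washing. DNase removes genomic template, although its magnesium can promote RNA cleavage during heat inactivation. Routine chelation limits this, and any remaining loss is shared between groups. These effects could lower absolute counts but should leave the comparison intact.

With equal input and near-complete doubling per cycle, patients' COX-2 crossing points should come about one cycle earlier, or about 1.1 cycles at 90% efficiency. Porphobilinogen deaminase crossing points should match between groups, and blanks should remain negative. As an illustration only, COX-2 might cross at 29 in patients and 30 in controls, with the reference at 27 in both. The standard curves should return about twice as many COX-2 copies per reference copy in patients, faithfully reflecting the supposed difference.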